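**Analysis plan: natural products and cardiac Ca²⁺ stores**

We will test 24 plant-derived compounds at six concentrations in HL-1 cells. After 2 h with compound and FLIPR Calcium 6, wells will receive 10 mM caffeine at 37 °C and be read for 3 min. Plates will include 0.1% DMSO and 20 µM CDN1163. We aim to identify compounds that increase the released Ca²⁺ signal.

Vehicle will set the scale: response (%) = 100 × (peak − baseline) / mean DMSO amplitude on the same plate. We will not assume that CDN1163 represents a clean 100%, because in this assay its higher peak comes with a dose-dependent lengthening of half-decay, from several seconds to almost a minute.

Since peak scores conceal that change, every concentration will also receive a half-decay value, the time from maximum to half amplitude. Unless CDN1163's value is close to that of DMSO, its sole role will be to demonstrate a responsive plate.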